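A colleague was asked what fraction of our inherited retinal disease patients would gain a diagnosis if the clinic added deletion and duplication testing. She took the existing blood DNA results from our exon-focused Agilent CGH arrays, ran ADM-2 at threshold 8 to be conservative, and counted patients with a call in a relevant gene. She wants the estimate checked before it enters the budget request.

Many real germline variants cover few probes and barely clear threshold 6, while long, shallow artifacts can exceed 8. Her count could therefore omit half the true variants and still include false ones. She should rerun at 6, keeping intervals of two or more probes with absolute mean log2 ratios above 0.3. At least a third of their probes (two in three-probe calls) must reach +0.5 or −0.8. These cutoffs are provisional, so she should test them on small known variants, then inspect every profile and confirm findings before recalculating the yield.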